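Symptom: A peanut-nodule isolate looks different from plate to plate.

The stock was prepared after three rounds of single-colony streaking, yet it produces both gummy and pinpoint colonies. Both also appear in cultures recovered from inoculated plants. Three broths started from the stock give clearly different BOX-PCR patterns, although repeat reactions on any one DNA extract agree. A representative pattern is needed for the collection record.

Most people streak again, then record the strain as variable. However, different bacteria can travel together through both streaking and nodulation, so persistent variation may mean two organisms. Separate the cells before choosing a pattern.

1. Vortex one colony for five minutes at top speed in buffer containing sodium deoxycholate. This is the key step. Test several low concentrations and keep one that leaves both types alive, since selective killing imitates purification. Include plain buffer, as the detergent's advantage over vortexing alone is untested.
2. Spread dilutions and wait at least seven days. Bradyrhizobia need five or more to appear.
3. Subculture several colonies per type, checking for uniform appearance and repeatable fingerprints.
4. Test each line alone on peanut, with uninoculated controls. Retain any that fail to nodulate.
5. Identify the lines by 16S plus housekeeping genes or MALDI-TOF. Compare fingerprints even when species names agree.

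Register true-breeding, genetically different lines as co-isolated strains, and redo earlier measurements. Consider dimorphism only if the types match genetically, particularly when dispersed cells regenerate both.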